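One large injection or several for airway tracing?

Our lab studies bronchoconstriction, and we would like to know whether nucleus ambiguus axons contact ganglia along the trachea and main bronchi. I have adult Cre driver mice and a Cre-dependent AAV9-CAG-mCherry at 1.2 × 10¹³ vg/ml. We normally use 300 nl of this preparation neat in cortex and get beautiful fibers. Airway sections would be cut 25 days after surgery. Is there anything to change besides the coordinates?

Peripheral labeling takes three to four weeks, whereas AAV in the mouse ventrolateral medulla has been reported to cause sudden toxicity at two to three. Your cortical experience therefore cannot vouch for this dose. Add one part virus to nine parts cold sterile PBS, giving 1.2 × 10¹² vg/ml, and deliver 50 nl at three points spaced 300 µm along the nucleus. Detect mCherry with an antibody. This recipe rests on limited cardiac tracing, so check both airway labeling and tolerance in a small 25-day pilot, with daily health monitoring and preset humane endpoints.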